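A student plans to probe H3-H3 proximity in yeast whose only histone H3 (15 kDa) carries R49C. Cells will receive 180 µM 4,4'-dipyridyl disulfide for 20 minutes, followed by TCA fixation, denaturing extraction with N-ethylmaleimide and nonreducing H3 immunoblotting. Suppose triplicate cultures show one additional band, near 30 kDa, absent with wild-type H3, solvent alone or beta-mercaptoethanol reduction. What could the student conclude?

We have a band that needs the engineered cysteine, needs oxidant and disappears on reduction, so it is a disulfide involving H3 residue 49. Two 15 kDa copies fit its size.

Could the partner be another protein of about 15 kDa? The obvious abundant neighbours are the other core histones, but in budding yeast these have no cysteines. An unrelated protein would have to be the right size and sit against residue 49 often enough to give the only extra band. Indiscriminate coupling should instead give several bands or a smear. That alternative is unlikely, although a size-tagged H3 could exclude it formally.

Could the bond form after extraction? TCA suppresses thiol exchange by protonating the cysteines, and N-ethylmaleimide caps them as the proteins are resolubilised, leaving little opportunity.

We can reasonably conclude that the band is an H3-H3 disulfide dimer, and that in some fraction of H3 molecules two residue 49 positions come within bonding distance in cells, with sulfurs about 2 Å apart once linked. Because trapping accumulates over 20 minutes, the contact may be transient, and the band alone does not identify the particle involved or its abundance.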